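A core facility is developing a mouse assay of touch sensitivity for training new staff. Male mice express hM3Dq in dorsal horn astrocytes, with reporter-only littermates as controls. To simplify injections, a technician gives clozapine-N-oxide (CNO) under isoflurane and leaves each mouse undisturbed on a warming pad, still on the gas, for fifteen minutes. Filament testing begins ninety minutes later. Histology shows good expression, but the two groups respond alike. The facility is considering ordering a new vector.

**Question 1. Does this outcome show that the vector failed?**

No. The mice lacked normal touch and movement when activation began. That low-threshold Aβ input appears to set the direction of plasticity: nociceptive synapses potentiate when it is present and become depressed when it is absent. The astrocytes may have responded well without causing hypersensitivity. Waking later cannot be counted on to restore it, and anesthetizing the controls too does not help. Synaptic depression also need not produce measurable analgesia.

**Question 2. How should the assay be run and checked?**

The priority is to dose conscious animals and let them move.

1. Habituate the mice to handling and the apparatus, then measure baselines.
2. Assign mice from each vector group to awake or anesthetized dosing, with numbers based on pilot variability.
3. Give everyone the same CNO dose, piloted for mice. Release awake animals immediately after intraperitoneal injection. In the anesthetized arm, a preimplanted cannula minimizes touch.
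4. Keep handling consistent and record activity for at least fifteen minutes.
5. Measure thresholds at about 1.5, 4.5, 24 and 48 hours.
6. Subtract each mouse's baseline. Within each dosing condition, calculate D = mean hM3Dq change − mean reporter change.
7. Compare D between conditions. The prediction is a negative value after awake dosing and roughly zero after anesthetized dosing.

**Question 3. What would support this explanation, and what remains uncertain?**

Verified expression together with hypersensitivity in the awake arm would clear the vector. In separate animals, c-Fos staining at ninety minutes can add support: anesthetized dosing should label more Pax2-positive inhibitory neurons and fewer presumed excitatory ones. The expectation comes from male rats, so this comparison is needed to establish it in mice. It may not hold in females, and it cannot distinguish lost sensation from a direct anesthetic action.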